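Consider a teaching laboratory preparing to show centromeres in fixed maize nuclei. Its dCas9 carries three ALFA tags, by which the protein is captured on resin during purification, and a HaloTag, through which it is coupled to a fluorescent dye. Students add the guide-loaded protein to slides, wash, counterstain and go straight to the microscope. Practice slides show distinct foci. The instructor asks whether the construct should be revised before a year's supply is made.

The construct can go into production unchanged. ALFA copy number governs brightness when the tags recruit a minibody and a fluorescent secondary antibody. Under those conditions, six per terminus yields roughly double the signal of three per terminus, whereas twelve per terminus stains worse and short linkers do not help. In this class, the fluorescence comes from dye attached to the HaloTag, and the ALFA tags are only a purification handle. Extra copies would recruit no extra dye. The instructor should prepare the protein, couple the dye and check a slide against a no-guide control as usual.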